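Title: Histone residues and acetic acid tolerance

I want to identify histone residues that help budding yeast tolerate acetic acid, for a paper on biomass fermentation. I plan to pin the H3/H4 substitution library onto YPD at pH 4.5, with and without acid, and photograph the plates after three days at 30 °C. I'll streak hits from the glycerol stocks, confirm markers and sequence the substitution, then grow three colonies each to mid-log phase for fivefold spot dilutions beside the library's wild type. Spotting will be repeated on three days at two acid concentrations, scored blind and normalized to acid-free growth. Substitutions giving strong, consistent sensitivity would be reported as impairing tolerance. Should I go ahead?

Thinking through the plates first, I note that acetic acid lowers pH and evaporates, and its toxicity depends on the undissociated fraction. With both media at pH 4.5, acidity alone is controlled, and wild type spotted alongside shares any drift in dose. Pinning delivers uneven inocula, but mid-log dilutions address that, while acid-free growth accounts reasonably for general sickness.

The library's markers and altered histone gene dosage could also affect tolerance. Auxotrophies matter because weak acids hinder nutrient uptake. However, the library's own wild type should share these features, so I would not change the comparator.

That leaves the glycerol stocks, which preserve everything each strain acquired during construction and passage along with its intended substitution. Histone changes can disturb chromosome segregation and DNA repair, and poor growth favours compensating mutations, so these strains are particularly liable to carry altered ploidy, extra chromosomes or other background changes. Rich glucose medium also lets respiratory-deficient clones persist. Any of these could look fairly healthy on YPD yet change survival when the cell must spend energy expelling protons and acetate.

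Would the planned confirmation catch that? Markers and sequencing show that the substitution is present, but not that it causes the sensitivity. Three colonies from one stock will probably share any background change, which would then reproduce on every day and at both concentrations. Adding back wild-type histone would be suggestive, but it alters dosage and may fail to rescue a dominant substitution.

I would go ahead with one addition: rebuild each substitution intended for the paper in the library's parental strain, and test independent transformants beside a wild-type cassette introduced the same way. I expect many hits to hold, but I am fairly sure the present plan risks crediting some residues with a defect belonging to the stock. I would report impaired tolerance only where the sensitivity reappears.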